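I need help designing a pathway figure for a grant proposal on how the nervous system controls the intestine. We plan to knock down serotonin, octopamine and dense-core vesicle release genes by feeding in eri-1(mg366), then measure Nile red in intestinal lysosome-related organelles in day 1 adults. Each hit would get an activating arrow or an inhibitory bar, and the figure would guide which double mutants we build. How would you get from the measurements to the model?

Establish each hit's direction in N2 before drawing anything. While many effects from eri-1 are merely reduced in wild type, some are reversed, and an arrow that should be a bar could send you into months of uninformative crosses.

Collect four biological replicates in N2, and plot its log fold changes against those of eri-1, normalizing each strain to its own vector. Wherever the signs differ, run a head-to-head test with identical cultures, equally staged animals, empty vector and the signal-lowering control pgp-2 RNAi. Make sure that the worms are neither arrested nor showing gut damage.

With your gene set, it will be tempting to draw a reversal as opposing neuronal and intestinal branches. Greater RNAi reach into neurons is only a hypothesis for these reversals, and eri-1's own physiology might also account for them.

Draw arrows and bars for hits that agree in direction, and discount reversals that vanish head to head as likely run effects. Show persistent ones as unsigned links labeled with both results, and hold their crosses until a single mutant or rescue gives the sign.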